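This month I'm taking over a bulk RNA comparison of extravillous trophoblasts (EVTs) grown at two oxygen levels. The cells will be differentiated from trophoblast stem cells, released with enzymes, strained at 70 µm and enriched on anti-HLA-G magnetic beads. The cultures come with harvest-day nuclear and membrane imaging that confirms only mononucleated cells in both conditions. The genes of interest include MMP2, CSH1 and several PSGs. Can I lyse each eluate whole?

The time to worry about whole-eluate lysis is when the input contains syncytium. With digested first-trimester villi, HLA-G selection can bring along multinucleated syncytiotrophoblast fragments, and their RNA is then measured as though it came from EVTs. For that material, I would look at a nuclear-stained aliquot and decide whether size separation was needed.

My input is different in the way that counts. Being a culture wouldn't be enough, since trophoblast stem cells can fuse, but these cultures are confirmed to be mononucleated at harvest under both oxygen conditions. There is no syncytium to break up and carry through. Picking cells by hand or adding a finer mesh would cost time and possibly cells, with no fragments to remove.

Nor would CSH1 or PSG signals make me reconsider. EVTs can express CSH1 and several PSG genes, so I can analyze those alongside MMP2 as ordinary readouts.

I'll run the usual selection, check yield and viability, handle the two conditions identically, and lyse each eluate whole.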